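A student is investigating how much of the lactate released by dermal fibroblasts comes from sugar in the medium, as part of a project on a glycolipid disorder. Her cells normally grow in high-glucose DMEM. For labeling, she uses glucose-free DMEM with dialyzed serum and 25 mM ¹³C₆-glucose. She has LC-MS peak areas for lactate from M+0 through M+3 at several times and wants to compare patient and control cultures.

These peaks arise when glycolysis splits fully labeled glucose into three-carbon products, yielding M+3 lactate alongside lactate from unlabeled sources.

**1. When can a glucose-free base undermine labeling?**

It can do so when fibroblasts are given ¹³C₆-galactose to trace glycosphingolipids. Reducing or removing glucose then reportedly lowers incorporation, probably because galactose is a poor fuel, although the evidence is slight. Such experiments retain 25 mM glucose unless a pilot supports less, and they count M+12 as well as M+6 in lactosylceramide and GM3.

**2. Does that concern affect her medium?**

It does not. Her tracer is glucose itself, supplied at the accustomed concentration, so the cells have lost no fuel. Leaving out unlabeled glucose is correct, since adding it would dilute the label.

**3. How should she analyze the peaks?**

She should subtract the cell-free medium background, correct for natural isotope abundance, and divide M+3 by the sum of M+0 through M+3. This estimates the share of released lactate made directly from supplied glucose, which she can compare between cultures at matching times.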